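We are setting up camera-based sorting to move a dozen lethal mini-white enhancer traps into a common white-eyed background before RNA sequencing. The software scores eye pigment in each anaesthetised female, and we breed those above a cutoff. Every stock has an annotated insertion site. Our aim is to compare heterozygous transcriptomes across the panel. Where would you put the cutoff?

Set it just above white, then bin age-matched females by shade within each stock. A high cutoff could select a dark, unannotated insertion as it recombines away from a faint intended one, and both could be recessive lethal. Breed every bin separately, then test founders by PCR from the element into the annotated flank. Advance positives until one pigmented class remains, and reconfirm before making libraries. Read counts cannot replace this, because the wrong line may show increased target expression and the right one only a mild decline. Similarly coloured insertions require mapping or copy-number measurement.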